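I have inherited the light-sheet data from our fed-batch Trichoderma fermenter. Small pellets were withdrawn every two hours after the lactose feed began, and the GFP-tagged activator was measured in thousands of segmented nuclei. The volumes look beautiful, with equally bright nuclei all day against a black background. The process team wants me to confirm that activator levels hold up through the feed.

What would I see if the activator were being destroyed? Possibly these same pictures, because GFP resists proteases and may remain trapped in nuclei. Segmenting more nuclei cannot settle that.

I need frozen biomass from every imaged withdrawal, extracted cold with protease inhibitors. An anti-GFP Western will separate whole fusion from free GFP near 27 kDa. If the whole fusion's share of GFP-specific signal drops, I will take abundance from its band, normalized to loading. Until then, I can tell the team that fluorescence held steady but intact activator could have fallen.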